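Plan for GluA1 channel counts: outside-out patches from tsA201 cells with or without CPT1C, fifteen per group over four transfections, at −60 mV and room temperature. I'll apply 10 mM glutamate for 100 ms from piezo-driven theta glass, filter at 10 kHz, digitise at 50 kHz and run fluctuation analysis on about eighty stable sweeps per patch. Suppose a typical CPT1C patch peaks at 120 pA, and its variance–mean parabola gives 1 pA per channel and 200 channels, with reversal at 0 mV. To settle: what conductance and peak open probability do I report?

The main race in your experiment is between glutamate arrival and desensitisation. Piezo-driven theta glass typically exchanges solution at an outside-out patch in roughly 0.1–0.3 ms, and binding at 10 mM is about as fast or faster. GluA1 desensitises with a time constant of roughly 2–4 ms. Exchange would have to approach a millisecond to blunt the peak badly, which is unlikely with a well-positioned patch and would show in the usual open-tip response. Modest blunting would slightly lower peak open probability while leaving the unitary current from the decay largely intact.

Your 10 kHz filter has a rise time of about 35 μs, so it passes most of the channel fluctuations, and 50 kHz samples them adequately. Only the briefest openings will be attenuated.

The fit also needs enough curvature to determine channel number. With 1 pA and 200 channels, variance reaches its maximum of 50 pA² at a mean of 100 pA, and falls to 48 pA² at your 120 pA peak. Your data therefore pass the top of the parabola, and the variance is well above a typical background of a few pA².

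Report about 16.7 pS, from 1 pA divided by the 60 mV driving force, and a peak open probability of 0.60, from 120 pA divided by the 200 pA expected with all channels open. Call the conductance a weighted mean, since GluA1 has several subconductance levels. Both values are reasonable for this receptor, and you can calculate them for each patch before comparing groups.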